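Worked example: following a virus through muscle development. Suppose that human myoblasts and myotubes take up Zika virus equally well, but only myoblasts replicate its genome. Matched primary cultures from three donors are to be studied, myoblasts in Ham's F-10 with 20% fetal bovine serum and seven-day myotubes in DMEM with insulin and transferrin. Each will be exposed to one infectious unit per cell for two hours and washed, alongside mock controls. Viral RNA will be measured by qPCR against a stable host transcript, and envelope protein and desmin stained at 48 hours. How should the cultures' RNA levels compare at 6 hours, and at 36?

qPCR counts viral genomes whether they arrived in the inoculum or were copied afterwards. Zika needs roughly half a day to accumulate much new RNA, so an early sample mainly measures uptake and a later one replication.

Could the different media distort the comparison? The myotube medium would have to suppress replication itself, but DMEM routinely supports Zika growth, even with little serum, and insulin and transferrin are ordinary supplements. That is unlikely to alter the pattern.

At 6 hours, normalised viral RNA should therefore be similar in both cultures. By 36 hours it should have risen steeply in myoblasts, roughly tenfold or more, while staying level or declining in myotubes. Mock cultures should remain negative.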